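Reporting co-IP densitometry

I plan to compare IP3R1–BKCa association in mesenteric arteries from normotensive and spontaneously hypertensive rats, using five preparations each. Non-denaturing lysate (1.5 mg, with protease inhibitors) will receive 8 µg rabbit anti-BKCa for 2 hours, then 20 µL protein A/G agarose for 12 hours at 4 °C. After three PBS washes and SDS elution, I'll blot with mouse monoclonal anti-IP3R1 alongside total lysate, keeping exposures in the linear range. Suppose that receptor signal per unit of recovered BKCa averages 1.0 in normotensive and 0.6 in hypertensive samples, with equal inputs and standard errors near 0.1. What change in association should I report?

Your blot measures any IP3R1 eluted from the beads, however it got there. A large membrane protein could stick during 12 hours of incubation and survive PBS washes, so you might see a band even without association. However, equal inputs on equal amounts of agarose should give similar background in both strains, which would shrink a real proportional difference. To create yours, sticking would have to differ substantially by strain, which nothing here suggests. A nonimmune rabbit IgG pull-down would measure that background.

The denominator could also mislead, since a constant receptor band divided by about 1.7 times more recovered BKCa gives 0.6. With equal inputs and identical capture, such a large recovery difference is unlikely, and your BKCa bands will show it directly. Antibody chains are no real concern because they run far below IP3R1.

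I would report about 40% less IP3R1 co-immunoprecipitated per unit of BKCa in hypertensive arteries (0.6 ± 0.1 versus 1.0 ± 0.1, five preparations each). The difference is 0.4, with a rough 95% interval of 0.07 to 0.73, so its size is imprecise. Describe it as reduced association within a complex, since co-IP does not establish direct binding, and show the IgG control alongside.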